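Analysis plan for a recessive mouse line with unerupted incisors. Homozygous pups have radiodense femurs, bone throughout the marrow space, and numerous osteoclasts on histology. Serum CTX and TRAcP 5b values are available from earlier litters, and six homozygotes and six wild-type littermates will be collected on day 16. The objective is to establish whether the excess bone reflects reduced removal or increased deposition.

The primary endpoint will be resorbed area per cultured osteoclast. Serum will be supporting evidence only, because CTX can be high when osteoclasts barely resorb, and impaired TRAP secretion can distort CTX/TRAcP 5b.

Splenocytes from both genotypes will be grown on bone slices with M-CSF and RANKL. Each pup's resorbed area will be divided by its multinucleated TRAP-positive count from parallel wells. Provided osteoclasts form, a mutant/wild-type confidence interval wholly below a margin prespecified from wild-type variability will establish defective resorption. Any claim of increased deposition will require calcein labeling.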